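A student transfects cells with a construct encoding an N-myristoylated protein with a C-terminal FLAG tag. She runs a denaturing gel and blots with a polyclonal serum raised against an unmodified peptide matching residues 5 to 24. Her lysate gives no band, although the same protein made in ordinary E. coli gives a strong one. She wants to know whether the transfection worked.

**1. Does the empty lane show that expression failed?**

No. E. coli lacks N-myristoyltransferase, so her control proves only that the serum binds unmodified protein. Myristate on Gly2 can nearly abolish detection by such a serum, even after unfolding and from outside the immunizing peptide. Her cells could contain plenty of protein.

**2. What should she do next?**

She should probe for FLAG. She should also blot serial dilutions of protein made with and without the transferase using both antibodies, having verified complete modification by the 210 Da mass gain. This matters because evidence for the effect is thin, and some sera may bind both forms.

**3. How should she interpret the outcome?**

Using bands in the linear range, she calculates serum signal over FLAG signal and sets the unmodified standard to one. A modified standard near one means that the serum reports total protein. A value near zero means that it reports unmyristoylated protein, and FLAG must supply the total. Without a FLAG band, her empty lane says nothing about myristoylation.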